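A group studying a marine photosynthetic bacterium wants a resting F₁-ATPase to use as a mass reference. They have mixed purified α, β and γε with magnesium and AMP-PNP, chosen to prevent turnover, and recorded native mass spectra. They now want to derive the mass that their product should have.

First assemble parallel samples with ATP, ADP, ATPγS, AMP-PNP and no nucleotide. Because αβ pairs join γε as units, the possible masses are M(n) = M(γε) + n[M(α) + M(β)], for n = 1, 2 or 3. The third addition appears especially sensitive to the bound nucleotide, so n cannot be assumed: AMP-PNP may yield only two pairs where ADP and ATPγS yield three. Read the largest n separately from each spectrum, trusting an absence only when ATP gives three under identical settings. Results vary between laboratories, so let this comparison decide for your organism.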